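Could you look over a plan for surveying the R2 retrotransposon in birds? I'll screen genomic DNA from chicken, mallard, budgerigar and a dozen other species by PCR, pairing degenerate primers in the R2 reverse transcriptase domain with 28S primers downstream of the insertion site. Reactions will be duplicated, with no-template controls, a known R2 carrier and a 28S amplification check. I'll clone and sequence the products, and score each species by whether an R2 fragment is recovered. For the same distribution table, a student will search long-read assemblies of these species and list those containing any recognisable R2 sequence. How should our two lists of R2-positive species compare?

Junction PCR for R2 was developed in arthropods, where active elements commonly occupy many ribosomal DNA units. It relies on a conserved reverse transcriptase sequence lying within amplifiable distance of downstream 28S sequence. Birds with active R2, such as the zebra finch, meet those conditions, but a lineage in which R2 has died out need not. Turnover of the ribosomal array removes dead insertions, while fragments stranded elsewhere can remain recognisable for millions of years.

That difference matters because the student will count any recognisable sequence. Ordinary 5′ truncation would do little harm where intact copies also exist, since a few suitable templates suffice for PCR. Where only relics remain, however, every copy may have lost the primer motifs or lack the 28S flank. A homology search tolerates both, and across fifteen diverse birds some species with only relics are likely. The known carrier and the 28S check would work normally and give no warning.

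The reverse discrepancy is also possible, because even long-read assemblies often collapse or omit ribosomal arrays. An assembly needs to retain only one fragment anywhere to score positive, though, so this is probably the smaller effect. Searching raw reads would resolve most such cases.

The lists should therefore overlap without matching, with the assembly list probably longer. It should include most or all PCR positives, plus species carrying only degraded or displaced fragments. Which species those are cannot be predicted from the plan. Keep separate columns for R2–28S junctions recovered by PCR and R2 sequence found in assemblies, and annotate each assembly hit for its reading frame, primer sites and flanks. A PCR negative should be recorded as no amplifiable 28S-inserted R2, since it does not establish absence from the genome.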